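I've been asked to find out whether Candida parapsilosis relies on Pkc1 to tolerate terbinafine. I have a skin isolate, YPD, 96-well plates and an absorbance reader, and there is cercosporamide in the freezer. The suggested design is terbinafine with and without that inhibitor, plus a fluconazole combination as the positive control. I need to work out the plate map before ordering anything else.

The weak point is what I would do with a negative. In one clinical isolate of C. albicans in YPD, cercosporamide increases inhibition by fluconazole and fenpropimorph but not by terbinafine, despite their shared pathway of ergosterol synthesis. Staurosporine increases inhibition by all three. In laboratory strains, losing PKC1 causes terbinafine hypersensitivity, and putting it back restores tolerance. Trusting the more selective compound would point the wrong way there.

The fluconazole control wouldn't catch this, since it only demonstrates activity with fluconazole. I can't assume that C. parapsilosis shows the same split, so I'll treat this as an unfamiliar pairing.

First, I'll order staurosporine and titrate it, cercosporamide and terbinafine separately, looking for doses that leave most growth intact. The working C. albicans conditions give me a reference: 37.5 ng/mL staurosporine and 2 µg/mL terbinafine in YPD, with OD600 read after 48 hours at 30°C.

Second, I'll put six conditions on a single plate. Vehicle, cercosporamide and staurosporine will each appear with and without terbinafine, with matched solvent and replicate wells.

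Third, I'll subtract the medium blank and divide each terbinafine reading by the reading for the same inhibitor, or vehicle, without terbinafine. That stops me from mistaking a toxic inhibitor for a sensitizing one.

Fourth, I'll compare each inhibitor's fraction with the vehicle fraction. A lower value means enhancement. If only one inhibitor lowers it, Pkc1 stays under consideration, and I'll need genetics to tell which compound is misleading me.

Last comes attribution. Staurosporine acts on many kinases, so I'll describe enhancement as support for Pkc1 and reserve a firm claim for deletion and restoration of the gene in this species.

The staurosporine order goes in today, and the plate map gets all six conditions.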